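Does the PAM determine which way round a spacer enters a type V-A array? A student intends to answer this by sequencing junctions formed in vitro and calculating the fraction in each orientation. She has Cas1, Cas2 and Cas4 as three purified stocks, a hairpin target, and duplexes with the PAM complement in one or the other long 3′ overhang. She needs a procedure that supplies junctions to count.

Work backwards from the quantity wanted. The orientation fraction is F/(F + R), where F and R count forward and reverse junctions. Each junction requires integration, and integration requires overhangs shortened by Cas4. Yet separately purified type V-A Cas1 can turn Cas4 off. In a one-step mixture, both counts may therefore fall to background, making the fraction meaningless.

Cas4 must consequently act while Cas1 is absent. Digest about 10 nM duplex with about 5 µM Cas4 for 30 minutes at 18 °C, with magnesium and DTT present, tuning the exposure so that trimmed DNA remains. Next introduce 1 µM Cas1, 5–10 µM Cas2 and 150 nM target for 30 minutes at 30 °C. Stop with EDTA and proteinase K, and confirm product on a gel before sequencing. Include simultaneous and no-Cas4 reactions, because the inhibition is documented in only one system.

Pretreatment is not known to preserve natural orientation or remove the PAM correctly. Read both properties from the junctions, and ideally repeat with a co-expressed, co-purified complex before drawing conclusions about cells.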